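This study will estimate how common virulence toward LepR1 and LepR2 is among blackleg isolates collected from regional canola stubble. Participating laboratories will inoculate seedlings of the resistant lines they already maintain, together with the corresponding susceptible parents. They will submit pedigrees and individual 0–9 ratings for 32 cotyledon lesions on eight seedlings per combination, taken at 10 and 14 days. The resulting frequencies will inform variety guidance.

Classification will depend on the host line used. A universal cutoff of 6 could inflate the frequencies, because weak backgrounds can let avirulent isolates score around 8. Since other avirulent isolates may still score near 3 there, one passing control will not qualify a line.

A line will count as validated when its seed is verified, it is homozygous for a single resistance gene, several avirulent references score roughly 2–5, and a virulent reference exceeds 8. These ranges rest on limited evidence, so the controls will determine each gene's cutoffs. Mixed lesion types or early restriction followed by collapse will flag possible weak expression. Tests will be repeated unless the parent exceeds about 8 by day 14.

Every high score from a weak or unvalidated line will trigger a retest against the same gene in a validated, strong background such as Topas. No numerical correction will replace this step.

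On validated lines, disease approaching the parent's will count as virulence, and clear resistance as avirulence. Isolates awaiting retesting will be tabulated as undetermined and will support no claim of resistance breakdown.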